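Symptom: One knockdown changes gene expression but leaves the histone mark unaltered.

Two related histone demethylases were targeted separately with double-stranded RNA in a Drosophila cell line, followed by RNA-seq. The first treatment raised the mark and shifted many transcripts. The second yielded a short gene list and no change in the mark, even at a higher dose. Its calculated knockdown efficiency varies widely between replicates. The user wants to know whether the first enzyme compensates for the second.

This pattern can arise when the cells barely express the second enzyme. The mark stays put because nothing was removed, the efficiency fluctuates because it is a ratio of background signals, and off-target silencing supplies the gene list. Raising the dose cannot help. Cultured lines can lack common regulators even when the literature assigns them a phenotype. Human HepG2 cells, for instance, carry NSD1 mRNA at roughly 1% of TBP or lower.

To diagnose the problem, express the target's value in control RNA-seq as parts per million of the protein-coding total, and compare it with a modestly expressed reference gene. A value under about 1 is a warning, though this cutoff is only a guide. Next, assay your own culture beside fly cells known to express the target. Inspect raw Ct values, include a control without reverse transcriptase, and blot for protein.

If the enzyme is undetectable, set its gene list aside and study it in an expressing line. Investigate compensation only after showing that it falls from a clearly measurable starting level.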